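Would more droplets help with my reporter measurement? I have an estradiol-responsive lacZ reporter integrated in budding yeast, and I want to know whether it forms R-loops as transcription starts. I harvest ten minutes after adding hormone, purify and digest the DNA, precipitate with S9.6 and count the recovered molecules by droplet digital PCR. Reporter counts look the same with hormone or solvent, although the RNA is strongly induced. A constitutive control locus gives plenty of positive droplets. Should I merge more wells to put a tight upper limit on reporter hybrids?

Merging wells would only tighten the limit on hybrids left in your tube. Those at a newly activated gene may be lost before counting, most likely because they are unstable during purification and digestion. Recovering durable hybrids from another locus cannot rule that out.

Change the capture step to R-ChIP and keep your droplet reader. Put FLAG-tagged RNase H1 into the reporter strain, with empty vector in parallel, and give each either hormone or solvent. At ten minutes, add formaldehyde to 1% directly to the flasks and fix for ten minutes at growth temperature. Fixing before harvest is what matters most, because it traps the enzyme where it was bound in the cell. Quench with 0.27 M glycine, break the cells, shear the chromatin and reserve 2% as input. Immunoprecipitate with anti-FLAG, reverse the crosslinks and purify.

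With equal elution volumes and dilutions, percent input is 2 × IP copies / input copies. Look for a hormone-dependent rise that exceeds both an intergenic site and the hormone-treated empty vector, since busy genes give spurious ChIP signal. Occupancy reports hybrids indirectly, and the advantage is untested for your reporter, so run both assays on matched cultures.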